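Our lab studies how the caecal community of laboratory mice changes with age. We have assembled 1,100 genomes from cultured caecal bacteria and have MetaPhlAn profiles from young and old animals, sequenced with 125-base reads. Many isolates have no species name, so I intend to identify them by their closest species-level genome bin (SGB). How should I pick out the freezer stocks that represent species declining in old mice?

Choosing by closest genome alone could send you to the wrong tubes. MetaPhlAn recognises marker genes, and it sometimes reports an entire group of isolates under a different SGB, even within one database release. You would then be reading another organism's age trend.

Draft your labels with FastANI against that release's centroids, requiring identity above 94% and more than 30% of query fragments matched. These are working cutoffs from human gut bacteria, and you will need to measure the mismatch rate in your mice.

Next, draw perhaps four genomes at random from every bin, an untested starting number, and add everything that missed the cutoffs. Include bins with excellent matches. Turn each genome into its own set of simulated 125-base reads at tenfold depth, and repeat your caecal profiling pipeline unchanged.

Agreement confirms a label. Unanimous disagreement in favour of one SGB moves the whole bin there, while mixed answers mean profiling and labelling every member. Unmatched genomes take the profiler's call, if there is one. Keep both labels in your freezer inventory, and choose stocks using the final assignment.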